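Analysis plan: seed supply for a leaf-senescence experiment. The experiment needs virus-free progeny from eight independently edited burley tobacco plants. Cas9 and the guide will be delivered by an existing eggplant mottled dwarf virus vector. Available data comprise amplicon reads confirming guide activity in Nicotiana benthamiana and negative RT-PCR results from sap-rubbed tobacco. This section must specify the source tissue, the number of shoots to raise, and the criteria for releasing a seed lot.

Source tissue will come from tobacco rootstocks, infected by inoculating N. benthamiana scions seven days after grafting, under insect-proof containment. Placing tobacco on top, as source-sink reasoning suggests, would be expected to give only about a third as much editing. Because support for that difference is narrow, leaf editing will be verified before culture.

For each homeolog, we will calculate indel reads divided by total reads in young, symptomatic rootstock leaves, and culture the best leaves.

The expected edited fraction of regenerants will be half the leaf frequency, since infected cells appear to regenerate poorly. The shoot requirement is therefore 8 ÷ (0.5 × leaf frequency). At 50% leaf editing this is 32, which we will raise to 50 to cover chance and chimeras.

Edited plants will be retained even if infected. Only around one regenerant in ten is likely to be both edited and virus-free, whereas the virus is generally lost through seed. Seed lots will be released once selfed progeny show inherited edits and test negative by RT-PCR.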